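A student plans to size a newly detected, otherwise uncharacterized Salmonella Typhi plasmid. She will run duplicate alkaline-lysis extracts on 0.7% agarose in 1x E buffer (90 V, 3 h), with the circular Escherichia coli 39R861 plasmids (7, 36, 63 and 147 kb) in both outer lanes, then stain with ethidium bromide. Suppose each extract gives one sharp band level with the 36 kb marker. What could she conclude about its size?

It helps to follow the DNA from the cell to the band. Alkaline lysis removes most of the chromosome and favours closed circles, whose strands reanneal readily. That makes a supercoiled plasmid a reasonable first guess, but the selection is incomplete. Nicked circles, chromosome fragments and linear plasmids can also reach the gel, and linear plasmids, although uncommon in enteric bacteria, do occur in Typhi.

The gel then measures mobility, which translates into length only when sample and marker share a shape. Her markers are supercoiled circles. An open circle running beside the 36 kb marker would be considerably smaller, although recovering only that form twice is unlikely if the markers survive the same preparation. Linear DNA is harder to dismiss at this particular position. In an ordinary 0.7% gel, linear molecules above roughly 20 to 30 kb crowd into a narrow zone, close to where supercoils of a few tens of kilobases run. A linear plasmid of quite a different length could therefore give the same sharp band, and duplicate extracts would reproduce the error.

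Residual sheared chromosome collects in that zone too. It usually looks more diffuse, so it is a less likely explanation for a sharp band, and a plasmid-free Typhi extract would check it.

She can conclude that the plasmid migrates like a 36 kb supercoiled circle. It is roughly 36 kb if it has that shape, but this gel cannot establish its actual length. Before reporting a size, I'd have her sum restriction fragments against a linear ladder, or run a pulsed-field gel with and without S1 nuclease. A 36 kb circle should shift to the 36 kb linear position after S1, whereas a linear plasmid should run at its true length with or without treatment.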